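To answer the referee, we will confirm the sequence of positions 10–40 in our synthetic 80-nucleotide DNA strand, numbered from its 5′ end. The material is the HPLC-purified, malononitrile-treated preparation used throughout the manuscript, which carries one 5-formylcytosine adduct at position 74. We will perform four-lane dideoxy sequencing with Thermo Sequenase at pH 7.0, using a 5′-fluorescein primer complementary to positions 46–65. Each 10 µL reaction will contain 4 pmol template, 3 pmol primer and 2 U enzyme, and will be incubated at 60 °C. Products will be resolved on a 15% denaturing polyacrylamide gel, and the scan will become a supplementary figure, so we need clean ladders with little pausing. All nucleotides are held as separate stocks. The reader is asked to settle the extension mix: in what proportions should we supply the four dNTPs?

The adduct tempts us to adjust the mix, since malononitrile-modified 5-formylcytosine pairs with adenine and might seem to call for extra dATP. So let's trace where the polymerase goes. Our primer anneals antiparallel, with its 3′ end opposite position 46, and extension copies positions 45 down to 1. Position 74 lies in the overhang behind the primer, nine bases beyond the duplex, and is never copied. The template's own 3′ end is unpaired with the primer, so that offers no route to it either.

Could the treatment have left other obstacles? Malononitrile is selective for the formyl group, and HPLC should have removed free reagent, so we have no reason to expect lesions in the stretch we read.

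Next we ask whether an uneven base composition could exhaust one nucleotide. Extending all 3 pmol of primer by 45 bases uses at most 135 pmol in total. At an assumed 100 µM each, we supply 1,000 pmol of every dNTP, so even a homopolymer would consume under 14% of one, and termination lowers that further. This says nothing about hairpins, but 60 °C discourages them, and we have no stated sequence feature that calls for an analogue. Skewing the pool would only risk pausing or misincorporation where the scarcer nucleotide is needed.

Positions 40 to 10 will appear as products of 26 to 56 nucleotides, which suits our gel. Their intensity depends on the terminator ratio. Thermo Sequenase accepts dideoxynucleotides about as readily as normal ones, so with roughly eleven sites per lane, assuming balanced composition, one part ddNTP to ten of its matching dNTP terminates about two thirds of the chains and keeps the distant bands strong.

We can be very confident that the adduct needs no accommodation. We should supply dATP, dCTP, dGTP and dTTP in equal proportions, 1:1:1:1, at about 100 µM each in all four lanes.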